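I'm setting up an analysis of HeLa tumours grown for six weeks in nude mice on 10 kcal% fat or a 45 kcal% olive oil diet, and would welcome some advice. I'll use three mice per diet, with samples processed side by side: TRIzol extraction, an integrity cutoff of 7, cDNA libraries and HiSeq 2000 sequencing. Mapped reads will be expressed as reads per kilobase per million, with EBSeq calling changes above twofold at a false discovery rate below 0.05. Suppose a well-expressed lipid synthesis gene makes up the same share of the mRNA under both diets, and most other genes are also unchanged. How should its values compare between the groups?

I'll follow this transcript from the tumour to the final ratio. It enters TRIzol alongside RNA from both HeLa cells and mouse stroma. Some is lost at phase separation and precipitation, but losing a fraction of all the RNA leaves its share unchanged. Degradation could selectively remove coverage at its 5′ end, although that would need to differ consistently by diet. With parallel processing and an integrity cutoff of 7, I expect little difference.

Next it is fragmented, copied and amplified, and here I wonder whether library bias could invent a change. Length, GC content and priming preferences can make one transcript yield considerably more reads than another. However, I am comparing the same sequence between groups, so those biases largely cancel. A false call would need roughly a twofold bias that tracks diet, which is unlikely in libraries prepared side by side. A well-expressed gene should also yield hundreds or thousands of reads, putting counting noise at roughly a few percent.

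At mapping, some mouse reads could be assigned to the human gene. To matter, they would have to supply a large part of its signal and differ markedly between diets. Nothing here suggests that, and aligning to a combined human and mouse reference removes most of the ambiguity. The surviving count is then divided by gene length, which is constant, and by total mapped reads. Since the gene's share is equal and most other genes are unchanged, neither this scaling nor EBSeq's normalization should shift it appreciably.

I would expect similar RPKM values under both diets, with a ratio near 1 and a log2 fold change near zero, allowing for ordinary scatter between mice. The gene should not be called differentially expressed. I would give EBSeq the read counts with its library size factors, and keep RPKM for displaying expression.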